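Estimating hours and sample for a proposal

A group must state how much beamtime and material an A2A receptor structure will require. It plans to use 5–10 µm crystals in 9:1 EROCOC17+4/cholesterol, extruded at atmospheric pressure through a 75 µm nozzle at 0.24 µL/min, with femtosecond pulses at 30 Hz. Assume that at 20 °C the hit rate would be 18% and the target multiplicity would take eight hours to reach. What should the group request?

The request should specify an insulated injector at 4 °C and be sized by reflection measurements. In this system, cooling gives almost twice as many indexed patterns per hour, even though a lower fraction of hits is indexed. Reflection measurements increase by only about a third, with no change in resolution.

Multiplicity is the number of measurements per unique reflection, so the estimate is:

Cold hours ≈ warm hours ÷ 1.33.

Eight hours therefore become about six. Budgeting for warm operation would spend two unnecessary hours, while scaling by indexed patterns would suggest little more than four and leave the dataset short.

At 0.24 µL/min, the injector consumes 14.4 µL per hour, or about 86 µL in six hours. During collection, staff should follow the running merge and return to 20 °C if sharp lipid rings develop.

The group should request six hours of collection at 4 °C, plus setup, reloading and contingency time, and prepare at least four 25 µL portions.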